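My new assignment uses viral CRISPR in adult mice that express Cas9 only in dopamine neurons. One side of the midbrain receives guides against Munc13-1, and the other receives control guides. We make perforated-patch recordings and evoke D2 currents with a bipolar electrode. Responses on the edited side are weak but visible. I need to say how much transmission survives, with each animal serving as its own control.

Pairing hemispheres handles differences between animals, but what does my electrode excite? It reaches norepinephrine axons, which have no Cas9 and whose transmitter also acts on D2 receptors. A small addition on the control side could be about half of what I see on the edited side. Dividing raw peaks would make the editing look less effective than it is.

So I need to quiet those axons on both sides. With AMPA, NMDA, GABA-A and GABA-B receptors blocked, I will stimulate every minute and average three baseline peaks. Then I will give the α2 agonist UK14,304 at 1 µM for about eight minutes and average three settled peaks. Another eight minutes in 1 µM idazoxan should restore the response unless it has run down.

My answer will be 100 × edited mean / control mean, both measured in UK14,304, with the raw ratio beside it. I will bootstrap whole mice, keeping hemispheres paired. I cannot assume the size of this input with our electrode, so I will measure it, expecting similar picoamp losses on both sides.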